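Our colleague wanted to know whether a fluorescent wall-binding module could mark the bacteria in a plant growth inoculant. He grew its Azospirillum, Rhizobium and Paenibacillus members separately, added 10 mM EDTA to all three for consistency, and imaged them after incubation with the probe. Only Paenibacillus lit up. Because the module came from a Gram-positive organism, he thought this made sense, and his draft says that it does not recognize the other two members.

An image of EDTA-treated cells shows binding to whatever surface survived the treatment. The chelator opens an outer membrane by releasing lipopolysaccharide, and it can disrupt S-layers as well. It may therefore remove outer ligands while uncovering inner ones. His two dark strains are unresolved, and the module's origin cannot settle them, because it might recognize something besides its familiar ligand.

He should divide a fresh culture of each member and stain the portions side by side with and without EDTA, matching probe concentration, washes and exposure. Only intact cells should be scored. Any unexpected signal should be checked against the tag alone and a binding-site mutant verified as inactive on the native host.

If untreated Rhizobium or Azospirillum labels specifically, the module recognizes it and the binding is EDTA-sensitive. If both portions stay dark, he can report no detectable binding to that strain. Paenibacillus needs its pair too, to establish that its native surface is accessible. How often chelation hides binders is unknown, so his conclusion may survive, but these images cannot establish it.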